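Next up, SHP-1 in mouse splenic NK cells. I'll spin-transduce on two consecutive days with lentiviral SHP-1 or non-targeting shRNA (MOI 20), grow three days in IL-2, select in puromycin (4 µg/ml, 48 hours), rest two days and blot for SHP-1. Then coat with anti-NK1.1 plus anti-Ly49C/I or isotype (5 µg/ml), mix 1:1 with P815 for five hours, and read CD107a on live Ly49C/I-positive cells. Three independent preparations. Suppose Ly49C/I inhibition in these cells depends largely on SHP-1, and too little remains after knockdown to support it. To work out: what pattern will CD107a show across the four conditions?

P815 Fc receptors will present both antibodies, clustering Ly49C/I alongside NK1.1, so inhibition should follow wherever SHP-1 is available. Could lentivirus or hairpin expression mimic its loss? The non-targeting cells undergo the same transduction, selection and IL-2 culture, so any general disturbance is shared. It would have to abolish inhibition in those controls to spoil the comparison, which is unlikely and would be visible.

I also wonder about gating, because the coating antibody can block later Ly49C/I staining. I can handle that by using labelled anti-Ly49C/I for coating and staining the isotype samples with it after the assay. Finally, SHP-1 loss could shift basal degranulation or responsiveness, but IL-2-expanded cells should retain a measurable NK1.1 response, and I can compare each population with its own isotype condition.

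I expect three high values and one low one. Non-targeting cells will show high CD107a with anti-NK1.1 plus isotype and clearly less with anti-NK1.1 plus anti-Ly49C/I. Knockdown cells will show high CD107a in both conditions, with little or no reduction on engaging Ly49C/I. Their absolute level may differ from the controls, but the lost suppression is the informative result.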